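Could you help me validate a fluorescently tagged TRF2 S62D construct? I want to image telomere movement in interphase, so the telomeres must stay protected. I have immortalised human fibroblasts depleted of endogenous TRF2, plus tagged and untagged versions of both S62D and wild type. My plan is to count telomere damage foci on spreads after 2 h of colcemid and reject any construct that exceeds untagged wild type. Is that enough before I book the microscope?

A spread captures a cell at metaphase and shows the foci present then, whenever they formed. People assign 2 h foci to interphase because mitotic loss of protection normally seems to take about four hours of arrest. However, Ser62 mutants in depleted fibroblasts give foci at 2 h while protecting interphase telomeres, so your rule could throw out a suitable construct.

That behaviour does not vouch for your tag, so test all four constructs.

1. Fix untreated cells and count γH2AX foci coinciding with telomeres in interphase nuclei. Include depleted cells with no construct to confirm that damage is detectable.
2. Prepare spreads after 2 h and 24 h of 100 ng/mL colcemid, and record each count by itself. Add undepleted cells to show the normal late rise, which overexpressed wild type suppresses.
3. Within each assay, compare tagged with untagged protein, and S62D with wild type.

If tagged S62D matches the wild-type rescue in nuclei while the unrescued cells are clearly damaged, accept it as protective for your interphase imaging.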